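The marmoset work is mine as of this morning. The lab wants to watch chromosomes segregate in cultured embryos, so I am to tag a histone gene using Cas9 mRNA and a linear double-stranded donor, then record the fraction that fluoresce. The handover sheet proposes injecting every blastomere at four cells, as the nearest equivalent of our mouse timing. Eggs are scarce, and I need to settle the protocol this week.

That equivalence is doubtful. In cynomolgus embryos, moving toward genome activation makes knock-in worse: zygotes rank first, two cells far behind and four cells last. Extending that thin evidence to marmosets is a guess, but I will start with two-pronuclear zygotes and switch only if later injection gives more positive blastocysts per injected embryo in parallel groups. I will look for extra efficiency by temporarily reducing POLQ, which drives competing end joining. That means testing 100 ng/µl CasRx mRNA with three or four marmoset POLQ guides, 50 ng/µl each, against control guides.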